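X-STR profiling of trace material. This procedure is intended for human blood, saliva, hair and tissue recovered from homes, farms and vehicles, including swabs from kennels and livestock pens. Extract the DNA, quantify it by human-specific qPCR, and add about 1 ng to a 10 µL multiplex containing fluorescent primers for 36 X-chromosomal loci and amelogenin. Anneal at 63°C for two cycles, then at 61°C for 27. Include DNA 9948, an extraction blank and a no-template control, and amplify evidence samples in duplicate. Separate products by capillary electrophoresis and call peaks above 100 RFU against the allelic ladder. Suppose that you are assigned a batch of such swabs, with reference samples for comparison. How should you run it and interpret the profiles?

Let's follow a kennel swab into the tube. Extraction recovers human DNA along with animal and microbial DNA, and possibly inhibitors from soil or faeces. Human-specific qPCR measures only the part we want, so our 1 ng may come with a much larger animal background.

Could that background become alleles? Both primers would have to bind close together at 61–63°C and give a product that lands in a ladder bin with the right dye. Human STR flanks are generally too divergent in dogs, livestock and poultry for that. An isolated stray peak is possible, but a convincing profile across many loci is very unlikely. Amelogenin is more conserved and can yield animal products, so we wouldn't infer sex or human origin from it alone. The kit's species validation should cover this.

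Where could the human signal be lost? Inhibitors can suppress amplification, and weathering or hair shafts can leave little intact nuclear DNA. These are ordinary trace-sample problems, which we can recognise from the qPCR internal control, low yield and fading long amplicons. We clean up or dilute inhibited extracts, and allow for dropout where we cannot reach 1 ng.

So we run the batch as written, keeping references separate from evidence. We require the correct 9948 profile, clean blanks and sound sizing, then call peaks above 100 RFU with validated stutter filters and compare duplicates. We expect one allele per locus from a man and one or two from a woman. Extra reproducible alleles across several loci indicate a human mixture, while an isolated odd peak gets reviewed as an artefact. We treat the resulting profiles as human, exclude references on multiple clear discrepancies that dropout cannot explain, and weight matches using haplotype frequencies for linked X loci. Samples with too little human DNA are reported as inconclusive. The animal setting requires no change to the method.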